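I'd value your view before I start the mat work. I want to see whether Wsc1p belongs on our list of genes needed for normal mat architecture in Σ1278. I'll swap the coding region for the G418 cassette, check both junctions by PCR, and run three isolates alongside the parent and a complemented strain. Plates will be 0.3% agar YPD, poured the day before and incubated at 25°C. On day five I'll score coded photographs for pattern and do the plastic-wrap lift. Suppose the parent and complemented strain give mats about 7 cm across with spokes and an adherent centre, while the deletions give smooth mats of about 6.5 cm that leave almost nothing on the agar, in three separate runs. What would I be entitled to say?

The mat assay was developed on Σ1278 yeast spreading over soft YPD agar at about 25°C. It relies on cells that can express Flo11p, which many laboratory strains cannot, and that grow well enough to build a mat in the time allowed. Your background and conditions match, and the spoked, adherent parent would confirm that the plates work. The remaining question is whether the deletion grows well enough.

Losing a wall stress sensor could slow growth, and an immature mat can look smooth and adhere poorly. To explain your result, though, the mutants would have to lag enough to miss the patterned, adherent stage altogether. At 6.5 cm against 7 cm, they have about 93% of the diameter and 86% of the area. Assuming roughly steady expansion, that is a lag of around half a day or less, and a normal mat of that size should already have an adherent centre. Diameter is an imperfect measure of biomass, but delay is a poor explanation for losing both spokes and nearly all adhesion.

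The lift also assumes that cells come away because they adhere weakly, whereas a wall mutant might be lysing. That would need to be extensive to clear the centre. Wsc1p mutants are mainly vulnerable under heat or wall stress, and nearly full-sized mats at 25°C make widespread lysis unlikely. The photographs also show the architectural defect before any lifting.

You would be entitled to put WSC1 on your list and say that it is required for normal mat patterning and agar adhesion in Σ1278 under these conditions, with little effect on spreading. Three isolates, three runs and rescue by complementation tie the phenotype securely to the deletion. Whether Wsc1p acts through Flo11p, Rom2p or the cell wall integrity cascade would remain a separate question.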